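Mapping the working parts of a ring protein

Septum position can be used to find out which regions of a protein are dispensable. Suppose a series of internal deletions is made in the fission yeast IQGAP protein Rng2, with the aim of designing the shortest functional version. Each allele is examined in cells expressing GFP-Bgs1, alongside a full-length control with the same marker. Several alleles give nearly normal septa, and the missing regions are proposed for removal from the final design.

Before declaring a region dispensable, retest its deletion with untagged Bgs1. The GFP-Bgs1 fusion partly relieves ring sliding and septation defects in cells lacking the paxillin Pxl1, making that protein seem less important than it is. It reportedly also helps an rng2 mutant lacking the IQ motifs. A healthy full-length control cannot reveal such rescue. Evidence across alleles is thin, however, so each needs its own test.

Prepare every allele and the control in tagged and untagged forms that are otherwise identical. Visualize septa with Calcofluor White. From cell length L and the shorter septum-to-tip distance d, obtain the percent offset, 100 × (L/2 − d)/L. Record how often it exceeds 10%, along with separate frequencies of singly septated and multiseptated cells.

For each frequency, compute (tagged allele − tagged control) − (untagged allele − untagged control) and its confidence interval across replicates. A clearly negative value means that the marker conceals part of the defect. Base the shortened design on the untagged results, retaining any region whose loss impairs division there.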